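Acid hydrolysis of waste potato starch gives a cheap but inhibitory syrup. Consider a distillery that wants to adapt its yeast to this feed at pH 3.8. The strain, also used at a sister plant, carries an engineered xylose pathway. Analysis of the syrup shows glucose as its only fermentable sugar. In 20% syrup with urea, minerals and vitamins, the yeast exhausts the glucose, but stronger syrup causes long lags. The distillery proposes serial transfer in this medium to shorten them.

The choice of evolution medium depends on whether each passage exercises the trait that production needs. In mixed-sugar liquors, yeast uses hexoses and acetate before xylose. An undernourished culture may stop short of that last phase and become tolerant without being selected for xylose consumption. Under those conditions, most lines should receive yeast extract.

This syrup supplies only glucose, which the yeast already finishes. There is no later sugar for selection to miss, whatever pathways the strain carries. Survival and a short lag are exactly the traits wanted, so the distillery's proposal is sound. It is carried out as follows.

1. Establish several independent lines in 20% syrup with the normal production supplements, and freeze a sample of the parent. Independent lines give more chances of finding useful mutations.
2. Hold temperature, aeration and pH close to process conditions, buffering if the pH drifts.
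3. Start each passage at OD600 0.1 or less. A large population can endure inhibitors without any heritable improvement, which weakens selection.
4. Transfer as growth levels off. Record the lag, final density and residual glucose, and freeze samples periodically.
5. Increase the syrup concentration when lag and density no longer improve, continuing to the intended working strength. If a line fails to grow, return to its previous concentration and take a smaller step.
6. Isolate colonies from every line and grow them briefly without inhibitors, so that temporary acclimation is not mistaken for inherited tolerance.
7. Compare them with the parent in production medium at working strength. Among those that finish the glucose and maintain ethanol yield, choose the ones with the shortest lag.

Using the production recipe throughout also keeps the population under selection to grow on the nutrients that the distillery will actually supply.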